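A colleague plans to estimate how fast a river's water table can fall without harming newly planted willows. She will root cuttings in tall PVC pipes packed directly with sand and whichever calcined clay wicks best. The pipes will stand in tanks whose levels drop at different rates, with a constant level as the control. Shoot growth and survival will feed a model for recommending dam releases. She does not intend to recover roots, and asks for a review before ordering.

Line every pipe with polyethylene, including those in the control tanks. Soybean wick-watered in sand and calcined clay is, puzzlingly, stunted and shallow-rooted in bare PVC, although it reaches healthy maturity in sleeved columns. Willow may respond differently, but she cannot assume so. Her model depends on roots following water downward. If the containers kept roots shallow, she could mistake that for a limit of willow and recommend the wrong rate of decline. The controls would not necessarily expose the problem, since they could be stunted too.

I recommend the following sequence.

1. Fit polyethylene tubing along the full length of each pipe before filling. Leave the bottom open so that the medium stays connected to the tank water.
2. Begin with 60% granitic sand and 40% Safe-T-Sorb by volume, a workable mix for soybean. Do not select on wicking alone. Sand with Turface wicks well, yet soybean grown in it gets dead leaf spots and often dies before maturity.
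3. Test the mix with well-watered willows. An annual crop should be taken to maturity, and for these cuttings I would require healthy growth over at least the full planned experiment. Repeat this for any replacement clay.
4. If she wants bare pipes, first set up about five with sleeves and five without, using her own pipe, mix and willow stock. Randomize positions, fertilize equally and supply ample water.
5. At the end of that same growth period, compare shoot mass, rooting depth and leaf health. Omit sleeves only if both sets clearly thrive equally.
6. Run the declining water levels, then fit the model. Healthy sleeved plants are not proof of unrestricted growth, so compare the predictions with streambank plantings before advising on releases.

The order should go ahead with Safe-T-Sorb for the pilot and enough tubing to line every column.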